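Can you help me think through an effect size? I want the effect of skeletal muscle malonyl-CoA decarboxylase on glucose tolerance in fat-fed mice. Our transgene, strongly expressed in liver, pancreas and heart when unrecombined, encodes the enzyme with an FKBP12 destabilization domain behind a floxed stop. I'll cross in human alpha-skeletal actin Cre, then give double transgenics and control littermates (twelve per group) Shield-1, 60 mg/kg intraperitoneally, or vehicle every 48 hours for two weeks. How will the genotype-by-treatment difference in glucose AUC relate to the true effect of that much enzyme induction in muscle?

The contrast subtracts the Shield-1 response of controls from that of double transgenics. Drug effects unrelated to the enzyme should cancel, as should stable effects of Cre or the insertion. What matters is whatever responds to Shield-1 in only one genotype.

The obvious candidate is enzyme outside muscle, since the drug is systemic and the transgene is active in liver, pancreas and heart. However, activity of the unrecombined locus shows that its promoter works there, while the enzyme still lies behind the stop. Appreciable induction would require either substantial read-through or ectopic recombination. Read-through is usually slight and would be shared by littermates carrying the floxed transgene. Ectopic recombination would not cancel, but human alpha-skeletal actin Cre is well restricted to skeletal muscle, with at most minor cardiac activity expected. Shifting glucose tolerance would probably require recombination in a sizeable fraction of hepatocytes or islet cells, which is unlikely with this driver.

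A second possibility is incomplete degradation without Shield-1, giving vehicle-treated double transgenics some extra muscle enzyme. This baseline is shared by both double-transgenic arms, so the contrast still measures the induced increment. It would conceal the effect only if basal enzyme already depleted malonyl-CoA almost maximally, which is not the likeliest outcome with a working destabilization domain.

The genotype-by-treatment difference should therefore be an approximately unbiased estimate of the effect of the muscle induction actually achieved, with no substantial inflation from other organs. Use Cre-negative littermates carrying the floxed transgene as controls, and test glucose tolerance at a fixed interval after dosing, since enzyme levels will rise and fall between injections. Muscle enzyme activity at that interval will define the amount of induction, and a blot of liver, pancreas and heart from treated double transgenics will confirm its confinement.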